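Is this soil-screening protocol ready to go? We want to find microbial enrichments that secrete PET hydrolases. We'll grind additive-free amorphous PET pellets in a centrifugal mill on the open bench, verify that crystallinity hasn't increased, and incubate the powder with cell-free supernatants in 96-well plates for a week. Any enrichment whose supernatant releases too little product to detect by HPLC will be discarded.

Best answer: You will be making irreversible decisions from negative results, using a substrate that has been processed and then checked in only one respect. If processing makes a substrate less responsive in some other respect, weak positives drop below detection and look just like true negatives.

Your mill can do that to PET. The noncrystalline polymer includes a mobile fraction that hydrolases attack easily and a rigid fraction that they find harder. Grinding can increase the rigid share at the expense of the mobile one, probably through frictional heat, with no warning from crystallinity. You would risk throwing away modest producers, and a strong positive control might still give a clear signal.

Before filling any plates, make the powder from pellets pre-frozen in liquid nitrogen and kept cold throughout milling. Set some pellets aside, dry both materials at room temperature, and request triplicate first-heating calorimetry from 0 to 300 °C with heat capacity calibrated.

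Ask specifically for ΔCp, the height of the step at the glass transition, because only mobile material produces it. Then calculate mobile fraction = ΔCp/(0.405 J/(g·K)), and rigid fraction = 1 − crystallinity − mobile fraction. Screen with that batch only if both amorphous fractions and crystallinity match the pellets within measurement uncertainty.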